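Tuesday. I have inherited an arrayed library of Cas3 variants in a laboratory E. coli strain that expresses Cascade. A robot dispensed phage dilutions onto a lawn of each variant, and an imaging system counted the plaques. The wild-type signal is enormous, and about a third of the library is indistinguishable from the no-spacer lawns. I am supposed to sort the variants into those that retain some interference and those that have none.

The imager still counts plaques, so weak variants could look dead however large the wild-type signal is. I need to retest the negatives by transformation. I'll induce before making cells competent, then electroporate empty, target and escape-mutant plasmids separately, using three independent batches and including wild-type and no-spacer strains. My score will be log10(empty efficiency / target efficiency), minus the no-spacer score. A reproducible drop with the target alone means residual activity. I'll write "undetectable" only where the confidence interval includes zero and excludes about threefold, which is just a working margin.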